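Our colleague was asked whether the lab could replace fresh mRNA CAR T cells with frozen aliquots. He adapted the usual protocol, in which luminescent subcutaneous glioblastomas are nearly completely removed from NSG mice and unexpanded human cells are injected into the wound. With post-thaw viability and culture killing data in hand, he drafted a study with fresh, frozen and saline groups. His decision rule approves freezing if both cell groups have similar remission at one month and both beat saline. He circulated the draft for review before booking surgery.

Most people would start by comparing cures, as he has. Here that could approve a frozen product with no CAR function left. Unexpanded human T cells injected around a small subcutaneous remnant can clear roughly 80–100% of tumors without a CAR, even when they barely kill in culture. Both products could therefore match each other and beat saline for reasons unrelated to the receptor. The draft needs these changes.

1. Base the decision on tumor burden during days 2–8. This matters most, because transient CAR activity comes early, whereas background regression tends to begin around day 8. Retain remission as a secondary outcome.

2. Add same-donor mock cells, both fresh and frozen, and an irrelevant-CAR control. Keep saline to show untreated regrowth.

3. Consider expanding the cells for about five days, if that suits the intended product. This may reduce background cures and graft-versus-host disease, which can kill responding mice.

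4. Pilot each donor for variability, duration of CAR expression and onset of mock regression, then fix the window. The evidence comes from one tumor model, and the timing needs checking for unexpanded, thawed or singly dosed cells.

5. Remove about 90% of each tumor, apply a preset postoperative imaging cutoff, and randomize. Unequal remnants could otherwise masquerade as a storage effect.

6. Image again on days 2, 4, 6 and 8. Summarize each mouse by its average change in log bioluminescence from baseline.

7. Start with 16(σ/Δ)² + 1 mice per arm, where σ is the pilot standard deviation of that change and Δ is the smallest loss of activity that would matter.

8. Require each targeted product to separate early from its mock control and from irrelevant-CAR cells. Then approve freezing only if the confidence interval for frozen versus fresh excludes a loss as large as Δ.

If fresh CAR cells fail to beat the cell controls early, the experiment cannot say whether freezing preserves their activity.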